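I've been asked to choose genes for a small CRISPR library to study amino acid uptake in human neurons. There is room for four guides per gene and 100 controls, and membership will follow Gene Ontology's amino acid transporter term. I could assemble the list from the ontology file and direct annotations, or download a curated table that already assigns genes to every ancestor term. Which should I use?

The ready-made table has followed a hierarchy for me and kept only the destination. Once inherited labels are flattened like that, an entry that came through a mistaken parent link looks just like a sound one, and its supporting evidence is still real.

Here the links are GO's is_a relations, which can be wrong. The 2025-03-16 release counts glutamate-gated ion channels (GO:0004970) as amino acid transporters (GO:0015171), though they pass inorganic ions. A table built on it could have me spending up to 72 guides on the 18 receptor genes. If losing one changed uptake indirectly, through neuronal activity, I might report it as a carrier.

I'll assemble the list myself, since that lets me inspect the route. I'll print the descendants in my release, read each contributing definition, and require that the amino acid itself crosses the membrane. GO:0004970 and its descendants come out if present, as does any other failing branch. Only then will I match direct annotations, keeping genes with independent, valid support. Before ordering guides, I'll check by family that the receptors are out and the familiar carriers are in.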